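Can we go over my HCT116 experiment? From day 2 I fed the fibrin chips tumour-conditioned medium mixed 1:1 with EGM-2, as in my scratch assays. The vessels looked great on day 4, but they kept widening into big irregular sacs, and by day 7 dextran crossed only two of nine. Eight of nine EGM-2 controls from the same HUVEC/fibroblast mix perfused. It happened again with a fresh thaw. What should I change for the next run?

Cut the conditioned medium to one third from day 2, with supplements at normal final strength. Most likely, at 1:1, tumour factors keep the vessels sprouting and widening instead of stabilising, which a scratch assay wouldn't reveal. Batches vary, so compare 10%, 25% and 33%, and pick one that alters vessel shape but still passes dextran on day 7.

Start by omitting the kit's VEGF and FGF after 24 hours, including from controls. Withdrawal isn't always needed, so run some chips with them kept in. If sacs persist, grow the networks in EGM-2 until they perfuse, around day 5, then add 25% conditioned medium for 48 hours.

Tumour proteases may also be digesting the fibrin, so run your old schedule with and without aprotinin (100 KIU/mL). If it rescues perfusion, keep it in.

Spent medium is less likely, but if dilution fails, condition for only 24 hours and feed daily.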